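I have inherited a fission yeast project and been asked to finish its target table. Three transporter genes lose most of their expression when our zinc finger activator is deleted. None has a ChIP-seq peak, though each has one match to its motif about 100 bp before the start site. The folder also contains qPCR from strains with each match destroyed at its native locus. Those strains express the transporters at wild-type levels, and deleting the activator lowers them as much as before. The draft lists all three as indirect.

What would make me change those labels? Dependence on the factor plus a proximal motif would normally be enough for me to write "candidate direct." ChIP can fail at occupied sites, and for some factors it does so near start sites, possibly because initiation machinery hinders crosslinking or antibody access. If empty tracks were my only evidence, even two of them, I would want a test that depended on neither step.

But the edited strains already supply that test. If the activator were working through these motifs unseen, destroying them should have reduced expression and blunted the effect of the deletion. Neither happened. Each promoter had only one match, so there is no second copy to compensate. Short motifs turn up by chance, and these do not explain the response.

I see no reason to set up UV footprinting. It would tell me about occupancy, and I already have the answer about function.

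I will keep all three as likely indirect, cite the promoter edits beside the ChIP result, and finish the table.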